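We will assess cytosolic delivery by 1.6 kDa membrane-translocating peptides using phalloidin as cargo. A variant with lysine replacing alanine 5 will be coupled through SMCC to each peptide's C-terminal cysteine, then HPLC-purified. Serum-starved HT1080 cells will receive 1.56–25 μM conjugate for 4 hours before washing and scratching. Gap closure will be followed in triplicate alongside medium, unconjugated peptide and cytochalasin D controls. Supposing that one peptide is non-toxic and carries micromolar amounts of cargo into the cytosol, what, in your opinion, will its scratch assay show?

Slower closure would report delivery only if the delivered cargo still bound F-actin. The conjugate differs from native phalloidin at alanine 5, whose small methyl side chain forms part of the actin-binding face. Conventional phalloidin probes carry their labels at residue 7, which tolerates bulky groups. Here, lysine, a linker and a 1.6 kDa peptide occupy a closely packed contact position. SMCC is non-cleavable, and even proteolysis of the carrier would leave the modified lysine behind.

Micromolar delivery could compensate for a modest loss of affinity, since native phalloidin binds at roughly tens of nanomolar. However, so large a substitution probably costs orders of magnitude, and a substantial share of the abundant cellular F-actin must be occupied to impede migration.

None of the comparisons cancels this difference. Unconjugated peptide controls for carrier effects, cytochalasin D shows only that migration can be inhibited, and HPLC establishes purity without establishing activity.

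The likeliest result is therefore closure similar to the medium and peptide controls across 1.56–25 μM, with inhibition by cytochalasin D. This would be a false negative for delivery. The conjugate should first be tested for competition with fluorescent phalloidin on F-actin, and replaced with a reporter of verified activity if it fails.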